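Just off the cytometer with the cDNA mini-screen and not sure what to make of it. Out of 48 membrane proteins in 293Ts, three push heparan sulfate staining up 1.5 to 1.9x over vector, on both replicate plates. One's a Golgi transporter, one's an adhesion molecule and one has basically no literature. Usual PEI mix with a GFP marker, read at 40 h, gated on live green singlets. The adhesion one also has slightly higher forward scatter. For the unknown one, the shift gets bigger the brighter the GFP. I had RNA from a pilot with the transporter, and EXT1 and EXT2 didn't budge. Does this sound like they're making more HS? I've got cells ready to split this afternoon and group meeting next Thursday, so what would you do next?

Possibly, but PEI can mask or deplete surface HS, so your vector wells may be low and your hits might just be preventing that loss. Neither the GFP trend nor flat EXT1/2 settles that.

Today, compare GFP-negative cells across wells, check whether HS falls with GFP brightness in vector, and recheck the adhesion hit at matched forward scatter, since bigger cells stain more. Check GFP spillover too.

Split for vector and the three hits, delivered by PEI and by Lipofectamine (or electroporation), plus untransfected wells. Read at 40 hours, detaching with EDTA and including a heparinase control. First check that the second method gives similar expression and leaves vector staining at untransfected levels. Hits that beat vector only with PEI, moving toward untransfected levels, suggest rescue. Those exceeding vector and untransfected by both methods merit disaccharide analysis for amount and sulfate labelling for synthesis. For Thursday, call it increased surface HS staining relative to vector after PEI transfection.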